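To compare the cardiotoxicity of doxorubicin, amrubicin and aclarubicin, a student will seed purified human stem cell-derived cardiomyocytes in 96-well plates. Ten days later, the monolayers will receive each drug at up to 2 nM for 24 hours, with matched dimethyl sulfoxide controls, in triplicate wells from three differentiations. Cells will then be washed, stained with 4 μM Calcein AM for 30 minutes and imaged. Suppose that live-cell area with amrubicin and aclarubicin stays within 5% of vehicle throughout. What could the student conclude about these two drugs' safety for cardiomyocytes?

An unchanged live-cell area is informative only if the exposure could have revealed a cardiotoxic drug. Doxorubicin generally needs roughly micromolar concentrations to kill appreciable numbers of stem cell-derived cardiomyocytes within 24 hours, and peak plasma levels in patients are also around that range. The top dose of 2 nM is hundreds to thousands of times lower. Anthracyclines accumulate in cells, but that uptake is already reflected in the concentrations needed for killing. Doxorubicin will therefore almost certainly look like vehicle too.

The preparations could also be inactive. Degraded stocks need not be invoked, since intact drug would give the same result at this dose. Amrubicin does depend substantially on conversion to the more potent amrubicinol, however, so limited conversion in culture could understate its toxicity even at higher doses.

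Finally, calcein reports esterase activity and membrane integrity. Cells with damaged DNA, failing mitochondria or weak contraction can remain bright and attached at 24 hours, so substantial delayed injury could be missed.

The student could conclude only that neither drug reduced live-cell area at up to 2 nM over 24 hours. This gives no evidence that they are safe at clinical exposures, or safer than doxorubicin. The units should be checked, as 2 μM may have been intended. A useful comparison would span roughly 10 nM to 30 μM, include amrubicinol and add later and functional readings. Doxorubicin must cause clear injury, and the other drugs should be compared at concentrations shown to have equivalent activity against tumour cells.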